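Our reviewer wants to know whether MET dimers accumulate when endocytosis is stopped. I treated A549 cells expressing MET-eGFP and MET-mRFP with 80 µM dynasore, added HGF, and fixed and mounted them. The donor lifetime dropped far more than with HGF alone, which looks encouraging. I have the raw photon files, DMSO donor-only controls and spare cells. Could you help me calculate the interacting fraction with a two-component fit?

Hold off on that fit, because its short component could be dynasore. The compound is broadly fluorescent and can stay behind after washing, dispersed in your mountant.

Today, reopen the raw files and compare cell-free areas between treatments in both colours. Next, use your spare cells to prepare untransfected and donor-only coverslips, plus bare ones, with and without drug. Match the original processing and imaging, since persistence across protocols is poorly documented.

Divide the drug-added counts in untransfected cells by total counts in expressing cells to get f. Contamination alone predicts a lifetime near (1 − f)τcell + fτdrug. Normalising to treated donor-only cells will not rescue this, as f depends on how bright each cell's donor is.

If possible, also measure donor-excited acceptor anisotropy: r = (Ipar − G·Iperp)/(Ipar + 2G·Iperp), where G balances parallel and perpendicular detection. Dimerisation should lower r, so an increase points towards dye.

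Unless the bias is much smaller than your expected effect, answer the reviewer using dynamin knockdown, and verify that MET internalisation stops.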